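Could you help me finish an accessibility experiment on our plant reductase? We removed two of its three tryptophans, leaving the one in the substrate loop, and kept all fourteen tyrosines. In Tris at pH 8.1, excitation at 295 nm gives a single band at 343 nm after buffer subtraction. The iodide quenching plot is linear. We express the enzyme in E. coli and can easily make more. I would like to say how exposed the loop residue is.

Fourteen tyrosines at pH 8.1 are what catch my eye. Any with a lowered pKa could form tyrosinate, which absorbs at 295 nm and emits at 340-345 nm, resembling partly exposed tryptophan. Neither your blank nor your linear plot excludes it.

First replace the last tryptophan with phenylalanine and measure at identical concentration, pH and settings. If emission is negligible, interpret your existing data normally. Otherwise, incorporate 7-azatryptophan into the loop using a tryptophan auxotroph, excite at 310 nm and repeat the quenching near 380 nm. Confirm that unlabelled enzyme gives no band and labelled enzyme keeps its activity and kinetics.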